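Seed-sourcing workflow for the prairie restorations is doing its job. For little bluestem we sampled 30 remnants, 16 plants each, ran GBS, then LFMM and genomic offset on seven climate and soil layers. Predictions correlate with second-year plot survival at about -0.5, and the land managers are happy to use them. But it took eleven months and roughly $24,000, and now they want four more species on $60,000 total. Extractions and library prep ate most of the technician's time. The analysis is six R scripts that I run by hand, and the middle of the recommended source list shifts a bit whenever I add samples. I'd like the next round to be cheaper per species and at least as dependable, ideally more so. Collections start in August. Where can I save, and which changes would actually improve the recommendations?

I'd sample fewer plants per remnant, outsource the lab work and automate the analysis. You need to reach $15,000 per species, so aim for $13,000 and reserve $8,000 for reruns and validation.

1. Test the cheaper design before August. Repeatedly subsample your bluestem data to 6, 8 and 10 plants per remnant, and compare the top sources and survival correlation. I'd expect eight to hold up, halving your samples. Keep all 30 sites, spread across the gradients, since sites matter more than plants per site.
2. Get quotes for plate extraction, libraries and sequencing for all 960 or so samples. Pilot 16 to 24 per species, randomise populations across plates and include 5% replicates. Pooling by remnant is the fallback if quotes are too high, but you lose checks for clones and misidentified plants.
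3. Check ploidy before settling on species. Big bluestem and switchgrass have mixed cytotypes, so they need flow cytometry and deeper sequencing.
4. Collect all four species on shared trips. Dry 16 plants per site on silica even if you genotype eight, since spare tissue is nearly free.
5. Chain the scripts with targets and lock package versions with renv, using one settings file per species.
6. Report tiers of sources. The shifting middle probably reflects near ties, so bootstrap plants and sites about 100 times and report how often each source makes the top quarter. Recommend mixing three to five consistently good ones.
7. If your layers are correlated and probably include the real drivers, try one LFMM per standardised layer, since a joint fit on 30 sites can give noisy effects. Stack the effect sizes as columns of B and compute dᵀBᵀBd/L, where d holds the standardised differences between source and site and L is the SNP count. This is unproven for seed sourcing, so switch only if it predicts bluestem survival better across bootstraps.
8. Compare offset with plain environmental distance on your survival data. If distance predicts equally well, you could skip genotyping for some species, which is the largest saving available.

The tiers and mixtures should do most for dependability, along with small test plantings, because success in bluestem may not carry over. For each species, put eight to ten sources spanning the predicted range into replicated plots at two or three planned restorations.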